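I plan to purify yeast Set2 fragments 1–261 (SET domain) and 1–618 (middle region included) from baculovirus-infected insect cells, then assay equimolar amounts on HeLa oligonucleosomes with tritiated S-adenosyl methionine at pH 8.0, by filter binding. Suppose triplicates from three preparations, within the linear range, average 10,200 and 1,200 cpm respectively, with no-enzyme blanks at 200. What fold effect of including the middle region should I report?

Let's start with what the counts measure. We subtract the 200 cpm blank from each, leaving 10,000 cpm for 1–261 and 1,000 cpm for 1–618. The enzymes are equimolar and we are in the linear range, so those numbers compare rates per mole of protein. Even the weaker signal is well clear of background: an error of 50 cpm in the blank would shift the ratio by only about 5%.

Could the filters be counting something other than histone methylation? They also retain the enzyme, so any self-methylation would be included, and a no-enzyme blank would miss it. To explain the gap, though, it would have to supply about 90% of the short fragment's signal. That is unlikely with nucleosomes, Set2's preferred substrate, available in the tube. If it instead contributed to the weaker signal, we would be underestimating the difference.

We should also ask whether the longer fragment is simply less well folded, since equal moles need not mean equal numbers of active sites. Its active fraction would have to be a tenth of the short fragment's to account for the whole result. Three preparations argue against a bad batch, although they cannot exclude a consistent folding defect. Both constructs contain the same catalytic region and come from the same eukaryotic expression system, and nothing here suggests such a large loss. This limits how firmly we can name a mechanism, but leaves the measured activity ratio intact.

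So we report that including residues 262–618 lowers methyltransferase activity about tenfold, to 10% of the 1–261 fragment's activity, on HeLa oligonucleosomes at pH 8.0. We use the blank-corrected ratio of 10,000 to 1,000, since the raw ratio of 8.5 understates the effect. The result is consistent with the middle region being autoinhibitory.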